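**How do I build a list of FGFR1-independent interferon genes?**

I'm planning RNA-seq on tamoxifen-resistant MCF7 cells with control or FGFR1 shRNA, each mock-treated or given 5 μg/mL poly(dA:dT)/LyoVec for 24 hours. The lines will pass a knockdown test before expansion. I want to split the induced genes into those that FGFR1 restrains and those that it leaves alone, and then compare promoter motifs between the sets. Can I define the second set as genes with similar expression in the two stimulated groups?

Measure FGFR1 itself in all four groups, using the harvest RNA, before you sort any genes. Your second set has meaning only if the stimulated groups still differ in FGFR1.

Expect trouble there. With a stable FGFR1 hairpin, this exposure restores FGFR1 mRNA completely in tamoxifen-resistant MCF7, and partly in tamoxifen-resistant T47D. It doesn't shift FGFR1 in control-shRNA cells. Your test before expansion could thus pass, and the controls could look quiet, while the knockdown disappears at the RNA level. Genes that FGFR1 does regulate could then land in your "left alone" set and blur the motif comparison.

I would work in this order.

1. Run FGFR1 RT-qPCR on an aliquot of every sample before paying for libraries, normalizing to stable reference genes.
2. Calculate log2(knockdown/control) separately for mock and stimulated samples. A value of −2 means that a quarter remains, while 0 means that the levels are equal. Look across replicates for a move toward 0 with stimulation.
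3. If the value stays equally negative, sequence as planned. Define unaffected genes by confidence intervals that exclude a meaningful change, since a large P value is not enough.
4. If it moves toward 0, blot for FGFR1 over the course of the treatment, and include cells given LyoVec without DNA. It's unproven that the restored message gives functional protein quickly enough to mask a response.
5. If protein comes back, the first option to try is a knockout or acute inhibitor, with its own matched controls.

Clear differences are still worth reporting. Knockdown raises stimulated STING1 in this line despite the mRNA recovery, for example. But one responding gene doesn't validate the null results for the others, and neither would an overexpression experiment, which tests sufficiency.

If FGFR1 has recovered, label the unchanged genes "undetermined" and postpone the motif comparison until you have samples in which FGFR1 stays depleted or inhibited.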